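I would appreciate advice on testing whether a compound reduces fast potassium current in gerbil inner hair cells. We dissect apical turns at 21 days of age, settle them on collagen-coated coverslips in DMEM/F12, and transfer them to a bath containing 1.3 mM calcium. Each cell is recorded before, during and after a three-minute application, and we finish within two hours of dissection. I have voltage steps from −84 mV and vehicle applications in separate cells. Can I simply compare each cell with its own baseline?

Yes, the paired comparison suits this experiment.

Ordinary medium becomes a problem when these cells are kept for days. They remain recordable for at least eight days, but millimolar calcium closes most resting transducer channels, and they gradually regress. Fast BK current is gone by about day 5, and the immature inward rectifier I_K1 grows to roughly 100 pA by day 8, although those figures rest on few cells. Such cultures benefit from an endolymph-like 40 µM calcium, which increases resting transducer current and preserves more BK current.

Your recordings end within two hours of dissection, far too early for that regression. Keep your solutions and proceed normally.

1. Wait for a stable baseline. Healthy cells of this age should have nanoamperes of fast outward current.
2. Compensate series resistance and monitor it throughout, since large currents produce appreciable voltage errors. Apply the same exclusion criteria to compound and vehicle recordings.
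3. Measure BK current near −25 mV, 0.7–1 ms after the step from −84 mV, before the slower current contributes much.
4. Obtain the delayed rectifier by subtracting that early current from the steady current at about 160 ms at the same voltage. This shows whether the compound affects both components.
5. Calculate fractional inhibition for each cell as 1 − (current in compound ÷ baseline current), using the same leak correction throughout.
6. Repeat the calculation for vehicle applications to estimate rundown, and examine recovery after washout.
7. Report the difference between compound and vehicle with a confidence interval, accounting for cells that came from the same animal.

A reversible decrease that exceeds the vehicle change can be read as acute inhibition of the fast current in mature cells. Use a fresh piece of tissue after each application if washout is incomplete, so that the next baseline is unaffected.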